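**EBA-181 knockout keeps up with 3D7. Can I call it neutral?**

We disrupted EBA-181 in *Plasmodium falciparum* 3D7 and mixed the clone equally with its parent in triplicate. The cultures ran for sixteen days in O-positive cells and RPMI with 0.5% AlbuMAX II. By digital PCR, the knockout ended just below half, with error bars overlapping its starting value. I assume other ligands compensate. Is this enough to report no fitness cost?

**Accepted answer:** You need a human serum arm first. Losing an invasion ligand can look almost free in AlbuMAX while driving the same line close to extinction in serum within a couple of weeks. Support for this is limited and centers on EBA-140, so EBA-181 needs its own test.

Prepare your RPMI once and supplement it with either 0.5% AlbuMAX II or 10% non-immune serum compatible with your cells. Acclimate knockout and 3D7 separately for two cycles in each. Then start both competitions on the same day, with synchronized rings at 1:1 and a shared batch of erythrocytes. A half-and-half medium makes a useful third condition.

Sample on day zero and every 48 hours through day sixteen. Using calibrated, quantifiable readings, regress ln(knockout/parent) on cycle for each well. Report the negative slope for each medium, along with the cycle-by-medium interaction.

Verify the outcome with a second clone, serum pool and blood donor. If both arms stay flat, you can write "no detectable cost in either medium."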